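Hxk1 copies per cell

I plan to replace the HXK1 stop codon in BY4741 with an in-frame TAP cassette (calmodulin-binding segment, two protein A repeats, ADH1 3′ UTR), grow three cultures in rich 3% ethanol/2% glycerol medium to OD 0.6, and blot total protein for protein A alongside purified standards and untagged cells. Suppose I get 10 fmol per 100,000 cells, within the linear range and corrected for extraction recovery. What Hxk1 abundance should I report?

Ten femtomoles is about 6.0 × 10⁹ molecules, which you divide among 100,000 cells. This assumes your standards carry the same two protein A repeats, so that they give the same signal per mole.

The blot only counts Hxk1 bearing protein A, so premature polyadenylation within the tag could in principle leave some protein unseen. However, those transcripts would generally lack a stop codon. Nonstop decay removes such messages, and ribosome-associated quality control degrades their products. A twofold underestimate would require as much stable, truncated Hxk1 as full-length fusion, which is unlikely.

Replacing the native 3′ UTR and adding a tag could also shift expression relative to wild type. You retain the HXK1 promoter, which drives its derepression on ethanol and glycerol, and nothing here suggests a large shift. Any change would also leave the count valid for the strain you measured.

Report about 60,000 Hxk1 molecules per cell, specifying that these are subunits measured as Hxk1-TAP in BY4741 grown in rich 3% ethanol/2% glycerol medium to OD 0.6.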